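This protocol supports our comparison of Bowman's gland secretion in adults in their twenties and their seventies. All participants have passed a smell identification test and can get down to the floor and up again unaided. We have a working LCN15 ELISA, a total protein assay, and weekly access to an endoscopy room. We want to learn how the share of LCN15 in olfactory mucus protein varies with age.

Collect by small-volume, head-down lavage. An endoscopically positioned cleft sponge gives far more concentrated fluid, but only about a tenth as much LCN15 per microgram, probably because it mainly absorbs respiratory secretions. Seeing where it sits does not tell you what it collects.

1. Position the participant on their knees, face down, with the forehead resting on the floor. Gravity should then carry fluid toward the deep olfactory patches.
2. Introduce 1 mL of saline, warmed to 37°C, through one nostril. Maintain the pose for sixty seconds to allow contact, and do not substitute a seated rinse.
3. Let them stand and drain into a tube. Transfer it straight to liquid nitrogen, then to −80°C, to limit degradation.
4. Obtain respiratory mucus with a ten-minute nostril sponge to provide a baseline.
5. Begin the ELISA near 2.5 µg/mL total protein, adjusting by serial dilution to stay in range.
6. Report LCN15/protein, which removes the saline's effect.
7. Calculate enrichment as the lavage ratio over the respiratory ratio, since this procedure has had little validation. If it is only a few-fold, examine posture before blaming age.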